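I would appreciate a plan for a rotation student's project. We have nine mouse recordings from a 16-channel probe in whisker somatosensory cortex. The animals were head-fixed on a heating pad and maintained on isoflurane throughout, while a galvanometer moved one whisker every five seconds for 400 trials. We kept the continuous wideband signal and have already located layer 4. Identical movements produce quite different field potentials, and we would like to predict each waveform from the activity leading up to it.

The standard pair of predictors, onset level and the 1–5 Hz synchronization ratio, suits this project. That band loses information when animals are awake, probably because quiet and active waking differ well above 5 Hz. Your mice were on isoflurane throughout, so those waking transitions are absent, and there is no reason to assume a wider band would help.

Have the student treat each recording as follows.

1. Set aside 30% of the trials for the final evaluation, and do all fitting on the rest.
2. On the layer 4 channel, cut out the 25 ms following each stimulus and subtract the voltage at onset. Summarize these waveforms by their weights on two principal components.
3. Obtain the level by averaging the final 10 ms before the stimulus and subtracting the average from 1000 to 200 ms before it. Keep any filtering causal, so the response cannot contaminate its own predictor.
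4. Take the spectrum of the two seconds before the stimulus, and divide power at 1–5 Hz by power at 1–50 Hz.
5. Split each component's training weights into quintiles. Train a support vector machine to assign the quintile from level and ratio, and use that quintile's mean as the prediction. Linear regression is a reasonable simpler option.
6. Rebuild each test waveform by adding the weighted components to the mean training waveform. Calculate variance explained as 1 − (summed squared prediction error / summed squared deviation from the mean response).
7. Resample trials to get a standard error. Then repeat the fit with the pairing between predictors and responses shuffled, which should leave no predictive power.

The write-up should give each recording's score along with the 1–5 Hz band and the anesthetic conditions.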